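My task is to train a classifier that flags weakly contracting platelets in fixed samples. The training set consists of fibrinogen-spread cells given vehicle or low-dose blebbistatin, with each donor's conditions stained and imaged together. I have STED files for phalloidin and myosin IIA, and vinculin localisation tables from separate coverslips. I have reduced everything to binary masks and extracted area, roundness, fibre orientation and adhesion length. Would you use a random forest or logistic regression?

Rebuild the features before choosing either. Gentle myosin inhibition largely preserves shape and adhesion length but loosens internal packing, which your masks discard. Return to the raw files and compute background-subtracted integrated actin intensity over bundle width, plus median myosin IIA cluster intensity. Both should decrease. Apply fixed DBSCAN settings to vinculin inside adhesions, extracting cluster area, which should rise, and localisations per cluster area, which should fall. Combine these per sample, since the coverslips contain different cells. The markers are not well established, so test on held-out donors against micropost forces.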